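To screen for antimicrobials, I read, one can use bacteria whose fluorescence reports membrane damage. Acidic, lactate-rich culture fluid can erase the two peaks being measured, for unknown reasons, so the fluid is neutralised before it meets the cells. What I take from this is that a sample's other ingredients may need handling before the sensitive step.

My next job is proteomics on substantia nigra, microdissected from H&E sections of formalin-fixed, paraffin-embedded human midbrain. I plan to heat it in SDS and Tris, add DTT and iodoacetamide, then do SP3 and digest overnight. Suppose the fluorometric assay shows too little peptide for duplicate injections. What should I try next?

My lysate corresponds to the raw culture fluid, with stain as its extra ingredient. The resemblance is only a pattern, and adjusting pH isn't the remedy here. Reducing and alkylating in H&E lysate can forfeit up to four fifths of the yield, probably owing to eosin. I could easily blame the small sample and spend more sections, collecting more dye with them.

Instead I'd move the clean-up forward, and I may as well do so from the start. I'll lyse without DTT or iodoacetamide, add 200 µg of beads and 2.5 volumes of acetonitrile, and wash twice with 70% ethanol and once with acetonitrile. Reduction, alkylation and digestion will follow in ammonium bicarbonate, which should return the yield to about that of unstained sections.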